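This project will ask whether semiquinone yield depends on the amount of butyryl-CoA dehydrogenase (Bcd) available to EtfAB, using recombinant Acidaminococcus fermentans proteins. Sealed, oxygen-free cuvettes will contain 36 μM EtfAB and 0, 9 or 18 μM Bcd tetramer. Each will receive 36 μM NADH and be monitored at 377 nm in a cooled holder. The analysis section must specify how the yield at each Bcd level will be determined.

Each yield will be a radical count by electron paramagnetic resonance (EPR). At pH 7.0 and 4 °C, Bcd increases semiquinone formation to about one per EtfAB while leaving the 377 nm trace almost level, so ranking cuvettes by absorbance could reverse the answer. Fits to free-protein spectra could also run low, since binding probably dims the radical.

Replicate endpoints will be frozen at every Bcd level, including zero. Spectra will be acquired at 130 K with one set of nonsaturating settings. Double integrals will be calibrated against 5, 10, 20, 40 and 80 μM dithionite-titrated semiquinone, and concentrations divided by 36 μM.

To test for an optical effect, semiquinone preformed with dithionite will be mixed with each Bcd concentration and compared with the summed separate spectra. Oxidized EtfAB will serve as the specificity control. A change confined to the semiquinone mixture will be examined by EPR against equally concentrated unmixed semiquinone, to distinguish radical loss from altered absorbance.

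Dependence on Bcd will be reported only where the counts differ beyond their replicate uncertainty.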